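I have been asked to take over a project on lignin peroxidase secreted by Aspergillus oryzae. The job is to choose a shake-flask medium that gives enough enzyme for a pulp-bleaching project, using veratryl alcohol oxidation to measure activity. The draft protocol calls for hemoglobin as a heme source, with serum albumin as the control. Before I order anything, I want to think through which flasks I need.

Hemoglobin is mostly protein, so a boost would not tell me that the fungus lacks heme. With manganese peroxidase in one ΔprtT Aspergillus niger strain, in flasks with maltose and casamino acids, heme-free soy protein or skim milk does at least as well as hemoglobin. Albumin gives only around half as much activity there, and raising the dose does not help. With albumin as my only control, I could talk myself into a heme shortage that does not exist.

My fungus and enzyme are both different, and results vary between labs even in A. niger. Soy is my first candidate, but I have to test it here.

First, I will autoclave a 50 g/L soy stock for 15 minutes at 121 °C and dilute it to 5 g/L in the medium. Milk prepared likewise and used at 7.5 g/L would also serve as a candidate.

Second, I will sterilize hemoglobin with a 0.2 μm filter. Autoclaving it more than halves the activity in the A. niger system, and I want a fair benchmark. The hemin will be fresh and unautoclaved.

Third, I will set up three flasks each of plain medium, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L hemin, and soy with hemin.

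Fourth, I will grow the untransformed host in all five media, since hemoglobin and hemin can give peroxidase-like signals themselves. I will assay on days two and four and subtract those readings.

That will tell me what to buy, though not why it works. Even a flat hemin result might only mean that it dissolved or entered the cells poorly.

If nothing lifts activity, I will look at expression and secretion. Pulp work does not need a single identified protein, so if soy equals or exceeds hemoglobin's gain, I will use soy, with hemin only if it helps further. If another supplement wins, I will use that one.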